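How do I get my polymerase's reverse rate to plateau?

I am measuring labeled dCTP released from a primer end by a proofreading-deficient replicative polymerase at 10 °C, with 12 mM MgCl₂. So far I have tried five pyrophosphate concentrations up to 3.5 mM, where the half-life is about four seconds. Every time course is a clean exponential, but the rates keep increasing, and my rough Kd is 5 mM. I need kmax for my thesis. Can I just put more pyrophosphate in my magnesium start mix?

That mix will precipitate above roughly 5 mM. Put the pyrophosphate with magnesium-free enzyme–DNA instead, check that it doesn't bind without metal, and trigger with Mg²⁺. You then have around 30 seconds before solid forms, enough for a 15-second time course at 10 mM.

Use your raw rates in k = kmax[PPi]/(Kd,app + [PPi]). Correcting for metal occupancy misleads when nucleotide release sets the pace, even with pyrophosphate approaching total magnesium. Evidence beyond T7 polymerase is lacking, so monitor turbidity and try more magnesium if early rates decline.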